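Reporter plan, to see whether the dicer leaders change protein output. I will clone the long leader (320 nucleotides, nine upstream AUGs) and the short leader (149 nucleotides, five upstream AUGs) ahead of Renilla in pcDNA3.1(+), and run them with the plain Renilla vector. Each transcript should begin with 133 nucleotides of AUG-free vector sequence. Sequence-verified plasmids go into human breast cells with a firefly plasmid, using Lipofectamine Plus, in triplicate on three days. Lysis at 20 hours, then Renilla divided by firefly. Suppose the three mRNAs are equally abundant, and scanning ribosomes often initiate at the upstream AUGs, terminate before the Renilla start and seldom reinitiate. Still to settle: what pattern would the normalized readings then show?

With equal mRNA levels, Renilla divided by firefly reflects translation per transcript. In the plain vector, scanning ribosomes reach the Renilla start unopposed. In the leader constructs, each upstream AUG diverts some, and few of those return. As a rough illustration, losing 30% at each AUG leaves 17% after five and 4% after nine.

Could the extra length alone produce this, given that the control has no insert? The inserts extend the 5' region from 133 to about 282 and 453 nucleotides. Ribosomes scan such distances efficiently unless there is strong structure, and all three transcripts share the same cap-proximal sequence. Any cost of length itself should be small beside repeated losses at upstream AUGs, so it would not change the pattern.

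The plain vector should read highest, with both leaders substantially lower, probably by several-fold or more. The expected order is plain vector, then short leader, then long leader, although the gap between the two leaders will depend on the sequence context of their AUGs as well as their number.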